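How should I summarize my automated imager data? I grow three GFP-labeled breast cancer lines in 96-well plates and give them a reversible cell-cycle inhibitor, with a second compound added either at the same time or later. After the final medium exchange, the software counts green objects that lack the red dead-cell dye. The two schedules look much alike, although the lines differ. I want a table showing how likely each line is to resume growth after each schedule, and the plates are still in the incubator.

**Best answer:** Keep those plates, because the measurement you need is still to come. A green object without red dye has retained protein and an intact membrane. It may never divide again, even though the inhibitor is reversible. A well that looks almost empty can also refill from a few cells. Your lines could finish in the opposite order, and your two schedules could turn out quite different.

1. Treat each line, dose and schedule as its own condition. Include wells given only the first inhibitor, and repeat with independently prepared cultures, since wells on one plate share handling effects.
2. Save absolute counts at washout as well as ratios to controls, which conceal differences in baseline survival.
3. Wash thoroughly and set a deadline, such as day 21. Define regrowth in advance as a sustained rise in cell number.
4. Feed the wells and image them weekly. Cover the whole well so that you do not miss a single expanding colony.
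5. For each condition, divide the wells regrown by the wells started. Put this fraction, p, in your table with an exact binomial interval, which binom.test(x, n) provides in R for x positives among n wells.
6. Check that the controls regrow and that positive wells survive replating. Keep negatives past the deadline to catch late growth, and label them "no regrowth by day 21."
7. If you later need k recovered wells, increase n until P[Binomial(n, p) ≥ k] meets your required confidence. Plating k/p wells leaves a large chance of falling short, and you should also try a lower p.

I cannot tell you how large the mismatch will be with your compounds, and for some drugs there is little. Plot the washout counts against the regrown fractions to find out.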